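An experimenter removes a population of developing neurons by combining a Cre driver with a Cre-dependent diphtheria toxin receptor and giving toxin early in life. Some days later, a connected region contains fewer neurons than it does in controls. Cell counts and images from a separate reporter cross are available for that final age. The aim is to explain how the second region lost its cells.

Most people would first check the final reporter images and declare dark cells safe. But visibility requires reporter above a detection threshold at imaging, whereas killing requires receptor above a low threshold at dosing. Permanent recombination does not hold expression constant, so failing the first condition does not imply failing the second.

It follows that you must image the reporter at the dosing age and treat even weakly labeled populations as candidates for direct killing. Moreover, total loss sums deaths over all days, while corpses are quickly cleared. Stain for death daily, or a delayed wave may pass unseen.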